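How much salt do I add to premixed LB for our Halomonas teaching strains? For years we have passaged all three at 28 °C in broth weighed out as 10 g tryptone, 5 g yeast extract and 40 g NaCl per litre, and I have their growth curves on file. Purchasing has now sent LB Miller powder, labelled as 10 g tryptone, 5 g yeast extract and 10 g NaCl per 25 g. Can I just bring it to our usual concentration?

Yes, match your usual 4%.

Carrying over a NaCl concentration becomes unreliable when the base medium changes. A Halomonas strain moved from Marine Broth into LB often needs more NaCl than its old recipe suggests, which is why that move is best started at 8%, with 2% in reserve. Your existing broth, however, is already LB, with exactly the tryptone and yeast extract amounts in the powder. Years of passage have established that 4% works in that base, so there is no need to search for a new salt level.

1. Weigh 25 g of powder for each litre. This supplies 10 g of NaCl.
2. Add another 30 g of NaCl. The amount to add is the target minus what the powder supplies, so 40 − 10 = 30 g. Adding the full 40 g would give you 5%.
3. Dissolve, bring to one litre and autoclave as you normally do.
4. Inoculate each strain into the new broth and incubate at 28 °C. For the first batch, inoculate your hand-weighed broth too, as an ordinary check on a new product.
5. If the class timetable depends on growth speed, dilute those precultures to OD600 0.05 in replicate, blank against the corresponding sterile broth, and follow them to stationary phase.
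6. Take the growth rate as the slope of ln(OD600) against time over at least two hours of exponential growth. Compare that rate and the maximum OD600 with your files. Small differences between ingredient suppliers are normal.
7. Passage once more in the new broth, and label the bottles "LB, 4% total NaCl" with the powder's lot number.

If the new batch performs much worse than the old one, check the weighing, final volume and pH. Otherwise, carry on with your existing teaching protocol.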